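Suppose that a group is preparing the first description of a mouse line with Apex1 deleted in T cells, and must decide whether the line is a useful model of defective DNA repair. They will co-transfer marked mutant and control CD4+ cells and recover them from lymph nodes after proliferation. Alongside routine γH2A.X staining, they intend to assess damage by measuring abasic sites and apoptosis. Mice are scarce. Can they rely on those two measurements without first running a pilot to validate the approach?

Yes. These assays measure the lesion and the cell's fate directly, so their validity doesn't depend on how H2A.X phosphorylation behaves in the new line. Ordinary standards and controls are enough.

Label donor cells with a division dye before transfer. On recovery, sort each genotype into undivided cells, cells with one or two divisions, and cells with more. Measure abasic sites with an aldehyde-reactive probe, and stain separate aliquots for cleaved caspase-3 and annexin V. Always compare populations from the same host. Dividing knockout cells can reach a few thousand sites per million base pairs, whereas wild-type levels are barely detectable.

The routine stain alone could lead the group to discard a good model. γH2A.X is abundant in healthy proliferating CD4+ cells and is lower in Apex1-deleted lymph node cells, despite their lesions. Laboratories report differing directions, so the group should record its own from the same animals, early and late, overall and matched for division and DNA content.

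If dividing mutant cells accumulate abasic sites, the line should be described as repair-defective, even when its γH2A.X is weak.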